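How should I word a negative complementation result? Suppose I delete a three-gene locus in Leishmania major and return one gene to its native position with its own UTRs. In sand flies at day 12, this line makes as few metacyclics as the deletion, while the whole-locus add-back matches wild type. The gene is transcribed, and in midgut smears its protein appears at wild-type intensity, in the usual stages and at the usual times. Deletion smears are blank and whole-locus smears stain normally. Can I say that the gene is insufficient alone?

A failed single-gene rescue can arise when the protein is present but cannot do the job without something else from the locus. It can also occur in a line that has no detectable protein inside the insect. In L. major, that second situation is possible even with a native-locus construct that is regulated normally in culture and transcribed in the fly. It matters whenever culture protein and fly RNA are the only evidence of expression.

Your evidence comes from the midgut itself. The protein is there at the right level, stage and time, in the setting where you score development, and the blank deletion smears show that the signal is specific. The whole-locus line also shows that the defect can be reversed by returning the deleted DNA.

The gene has therefore had a fair test, and the ordinary reading applies. Present the staining next to the metacyclic counts and write, "Despite normal protein expression in the vector, this gene alone is insufficient to restore metacyclic production."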